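A genome analyst would reasonably assume that a database listing a gene will find it. Yet a standard screen can miss ail in every Yersinia enterocolitica carrier while detecting other genes, probably because its reference version is too divergent. More generally, a test built around one version of something can report other versions as missing.

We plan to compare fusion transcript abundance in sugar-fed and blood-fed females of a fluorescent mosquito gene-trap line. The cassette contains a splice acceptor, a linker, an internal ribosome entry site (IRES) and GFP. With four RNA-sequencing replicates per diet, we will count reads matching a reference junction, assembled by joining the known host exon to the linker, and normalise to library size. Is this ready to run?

The count accepts only one predicted version of the target, so anything assembled differently contributes nothing. Our reference junction is the database entry, and differently spliced RNA is the overlooked gene. Good counts for other genes offer no reassurance.

A trap can fluoresce strongly while a cryptic acceptor just before the reporter replaces the designed one, as is known for one mosquito construct. Abundance would then read low, and a dietary response could be missed. Because linker and IRES are removed altogether, tolerating more mismatches won't help. Establish the junction before counting.

1. Search both orientations for the start of GFP's coding sequence. Begin with about 14 bases, lengthening until there is no genomic match.
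2. Keep pairs whose mate also matches GFP.
3. Read upstream until the cassette match stops, trim cassette bases and map the rest.
4. Check that the junction follows a cassette AG and coincides with a host donor.
5. Rebuild the reference from the observed junctions, and use reads unique to GFP for total abundance.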